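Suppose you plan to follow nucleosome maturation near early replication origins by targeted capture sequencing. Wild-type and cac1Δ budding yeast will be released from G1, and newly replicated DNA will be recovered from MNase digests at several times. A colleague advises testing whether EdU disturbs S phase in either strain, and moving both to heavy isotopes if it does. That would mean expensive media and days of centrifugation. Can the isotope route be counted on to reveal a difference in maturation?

Yes. Isotope labelling can resolve the transient defect in cac1Δ, whose nascent nucleosome spacing widens by roughly 5 bp in mid S phase and then largely recovers. In wild type, it gives maturation timing consistent with 50 μM EdU. The price is that you get about a third of EdU's enrichment and miss the youngest chromatin.

The preliminary test tells you whether to pay that price. Unlabelled cac1Δ replicates on roughly the normal schedule, but qualitative evidence indicates that EdU conditions suitable for wild type may activate its checkpoint and severely disrupt S phase. Capture sequencing offers no protection, because any disturbance occurs while the cells are alive.

Begin by releasing each strain with and without the intended dose. Follow DNA content by flow cytometry, adding a Rad53 phosphorylation blot if you can. Should you need isotopes, the procedure is as follows.

1. Grow both strains at 30°C in medium containing ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate.
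2. Arrest with alpha factor for 90 minutes in heavy medium and another 60 in light medium.
3. Release into light medium at 23°C and fix timed samples with formaldehyde.
4. Digest with MNase and purify the DNA.
5. Spin in CsCl, at 1.4 g per gram of buffer, for 50 hours at 65,000 rpm, 18 hours at 50,000 rpm and 3.5 hours at 28,000 rpm.
6. Capture and sequence the replicated heavy-light and unreplicated heavy-heavy fractions. Compare fractions from the same digest, and confirm spacing from dinucleosome lengths.

Let the four test cultures settle the choice. If EdU leaves both strains undisturbed, keep it. If the mutant lags equally with and without label, examine the strain and its synchronization. If EdU disturbs either strain, lower the exposure and test again, or take both through the isotope procedure.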